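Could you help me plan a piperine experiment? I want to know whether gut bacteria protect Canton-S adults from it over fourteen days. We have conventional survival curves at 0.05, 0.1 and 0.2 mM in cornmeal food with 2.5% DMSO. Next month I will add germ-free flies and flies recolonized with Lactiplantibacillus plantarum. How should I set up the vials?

Drop to 0.25% DMSO everywhere, and repeat your conventional curves. At 2.5%, solvent alone can kill germ-free adults, mimicking bacterial protection. Adding solvent-free vials would expose that without rescuing your curves.

Prepare fully dissolved 20, 40 and 80 mM stocks, and add 250 µL per 100 mL of food. Because 0.25% is only a starting point, pilot it in germ-free flies for fourteen days.

Then give all three groups vehicle and solvent-free vials, as recolonization does not guarantee tolerance. If those controls agree, compare piperine with each group's vehicle. Otherwise, lower DMSO and repeat.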